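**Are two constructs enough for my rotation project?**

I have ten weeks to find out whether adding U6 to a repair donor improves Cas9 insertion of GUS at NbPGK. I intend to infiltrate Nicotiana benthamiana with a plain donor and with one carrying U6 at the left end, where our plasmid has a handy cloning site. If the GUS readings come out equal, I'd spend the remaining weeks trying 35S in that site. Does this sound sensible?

**Best answer**

Make it three constructs, with the third carrying U6 at the right end. In infiltrated N. benthamiana leaves at NbPGK, U6 at the donor's left end gives no detectable gain, but the same promoter at the right end raises knock-in reporter signal about fourfold. Your pair would come out about equal, and you would abandon a promoter that works. Other promoter classes, including 35S, are untested in this role, so moving U6 comes first.

Here is the whole job:

1. Build the promoterless donor, one with left U6 facing forward, and one with right U6 facing in reverse. All three need 1-kb homology arms, an in-frame, intron-containing GUS reporter, and two flanking guide sites so that Cas9 releases the donor. Make synonymous changes at any guide sites within the arms.
2. Clone each into the same Cas9 and guide vector.
3. Resuspend the Agrobacterium cultures to OD600 0.8 in 10 mM MgCl2, 10 mM MES and 150 µM acetosyringone, pH 5.6. Leave them for 3 hours at room temperature.
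4. Infiltrate four- to six-week-old plants, running all three donors side by side.
5. After two days, pool three leaves per plant and measure GUS. Divide each donor's activity by that of the promoterless donor from the same experiment.
6. Complete three independent experiments and pick the donor with the largest gain.
7. When the project moves on to stable lines, regenerate plants with that donor and sequence both junctions.

Why the ends differ is unsettled. Transcription reading back through the donor may open the duplex, or the extra sequence may protect that arm. The comparison picks the better donor either way.

Put the 35S cloning aside and start the right-end construct this week with the other two. Expect it to be the one you hand over when your rotation ends.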